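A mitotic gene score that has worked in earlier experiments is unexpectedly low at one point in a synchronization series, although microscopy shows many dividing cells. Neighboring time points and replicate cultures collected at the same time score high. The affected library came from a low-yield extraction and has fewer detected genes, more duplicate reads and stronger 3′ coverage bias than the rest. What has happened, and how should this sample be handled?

This is almost certainly a technical failure of that sample. The 3′ bias points to degraded RNA, while the low yield, extra duplicates and fewer detected genes indicate a low-complexity library. Mitotic transcripts have probably dropped out or been undercounted, pulling the score down. The microscopy, neighboring time points and replicates all argue against a real dip.

Exclude the library on its quality metrics, applying the same thresholds to every sample, and record the reason. Then renormalize and analyze the remaining replicates, which DESeq2 and edgeR can handle despite unequal group sizes. Run the analysis once with the sample included to show whether any conclusion depends on it. Don't impute the score or sequence the library more deeply, since extra reads would mostly be duplicates.

If you have frozen cells from that harvest, extract again and check integrity before making a new library, aiming for a RIN of about 8 or higher. If only degraded RNA remains, ribosomal depletion may rescue it, but you'd need to prepare a few good samples the same way to account for the protocol change. With sound replicates at that time point, it is usually better to drop it and carry on.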